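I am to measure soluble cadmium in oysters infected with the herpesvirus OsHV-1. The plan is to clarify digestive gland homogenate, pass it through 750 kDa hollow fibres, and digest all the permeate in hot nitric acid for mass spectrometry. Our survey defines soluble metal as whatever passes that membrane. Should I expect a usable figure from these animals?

This is a separation that may leave a little of something potent behind. Such leftovers matter when a small amount drives a full response, because removing most of it then changes almost nothing. These fibres can pass about 5% of OsHV-1, and that can kill injected oysters about as effectively as the starting material, probably by saturating mortality. For an injection experiment, I would start at 500 kDa and choose by the filtrate's infectivity.

My permeate may well be infectious too. But virus needs a living host to amplify its effect, and everything I collect goes into acid. The instrument counts cadmium in proportion to its amount, and any metal crossing the membrane meets our definition.

So I expect a usable figure. I will keep the 750 kDa module, run the usual blanks and standards, and report soluble cadmium per gram of tissue.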